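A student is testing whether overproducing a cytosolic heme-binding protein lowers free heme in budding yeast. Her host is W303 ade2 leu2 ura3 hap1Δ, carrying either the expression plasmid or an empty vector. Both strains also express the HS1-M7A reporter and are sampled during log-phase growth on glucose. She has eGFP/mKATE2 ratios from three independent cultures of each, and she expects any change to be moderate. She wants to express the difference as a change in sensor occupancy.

**Question 1. Most people would simply use M7A and compare the two strains. Is that sound here?**

Yes. That approach runs into trouble when Hap1 is functional, as in ordinary W303. Such cells have little free heme without being heme-deficient, so M7A is usually almost empty and HS1, at roughly 70% occupancy, is the better prospect for seeing a decrease. This student's host, however, is hap1Δ. Like S288C derivatives with their damaged allele, it should load M7A to about 25-60%, leaving room to move either way. HS1 would be about 95% full or more and could miss a moderate drop.

**Question 2. How should she get from ratios to an answer?**

She should first confirm that both strains carry the deletion listed for the host. For each strain, she then measures the ratio in heme-depleted cells to obtain R_empty, and in permeabilized cells saturated with hemin to obtain R_full. Each culture's ratio R is converted as follows:

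Occupancy = (R − R_empty)/(R_full − R_empty)

Because published ranges are only planning guides, she should read both sensors once in the empty-vector strain and confirm that M7A has the clearer range relative to replicate noise. She then subtracts mean control occupancy from mean occupancy in the overproducer and reports the difference in percentage points, with its uncertainty across cultures. If the baseline is unexpectedly high, she should consider peroxide, which mobilizes heme, and check catalase activity.

**Question 3. What could she conclude from a clear fall?**

She could conclude that overproduction lowers cytosolic free heme in this background under these growth conditions. The strains share a HAP1 genotype, so the usual reading holds. A claim about total heme would need a separate assay, since the two pools can move in opposite directions. She should report occupancy in preference to concentration, which depends on assumptions about sensor affinity and heme oxidation state.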